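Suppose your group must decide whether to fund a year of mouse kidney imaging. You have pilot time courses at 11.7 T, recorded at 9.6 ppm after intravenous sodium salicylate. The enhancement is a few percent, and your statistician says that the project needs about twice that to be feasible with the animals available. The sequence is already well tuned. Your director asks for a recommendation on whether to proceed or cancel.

A quick recommendation to cancel would mistake the performance of one injection for the limit of the measurement. It is tempting to think that supplying the detected molecule must give the most signal. But the molecule has to reach the tissue, and a rapidly converted precursor may get there more effectively. Aspirin, invisible at this offset, becomes salicylate within minutes in a mouse. Given as its DL-lysine salt, it can roughly triple kidney contrast, which would reverse your decision.

So before answering, run a small equimolar comparison. Give 100 µL of either agent intravenously, freshly made at 300 mM, after establishing that this high dose is tolerated. Keep the sequence identical and scan for 60–70 minutes, since both curves top out at 30–40. Divide the +9.6 ppm signal by the unsaturated signal, subtract that from one, and take away the baseline value.

Hand your statistician the contrast and variability you actually measure. Please do not simply multiply the old numbers by three. That factor rests on sparse evidence from healthy kidneys, and your budget deserves a local check.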